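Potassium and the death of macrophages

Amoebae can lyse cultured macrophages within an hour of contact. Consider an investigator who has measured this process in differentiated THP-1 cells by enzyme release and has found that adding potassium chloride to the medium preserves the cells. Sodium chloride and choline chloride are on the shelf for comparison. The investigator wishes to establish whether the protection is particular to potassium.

Matching the salts at one high concentration is unreliable, because the comparison salts can also protect substantially at 50 mM. Selectivity is better judged by how little salt is needed.

Each chloride is diluted twofold from 50 to about 1.5 mM added, and potassium sulfate is used at half those molarities. Amoebae follow immediately. After one hour, release is corrected against parasite-free wells containing the same salt and expressed as a percentage of killing in unsupplemented medium. Directly injurious doses are omitted.

The data are fitted to B + (100 − B)/(1 + (c/IC50)^h), with c the added cation, B the residual killing, h the steepness and IC50 the half-inhibitory concentration. Protection is considered selective when both controls have reliably higher IC50s than KCl and the potassium salts behave alike.

Both controls are necessary, since choline may outperform sodium in macrophages while the reverse holds in epithelium. That ranking rests on sparse evidence and should be checked with replicate curves and confidence intervals. Assigning the effect to the macrophage additionally requires a host-only intervention, such as channel silencing.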